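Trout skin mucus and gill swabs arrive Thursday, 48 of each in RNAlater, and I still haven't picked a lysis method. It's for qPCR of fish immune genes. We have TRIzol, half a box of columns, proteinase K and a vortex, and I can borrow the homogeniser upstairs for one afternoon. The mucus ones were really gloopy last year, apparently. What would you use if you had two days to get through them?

I'd use TRIzol for all 96, with hard vortexing. Swabbed cells lyse readily without a homogeniser, mucus tends to clog columns, and half a box won't cover the set. Run two batches of 24 a day, with gills one day and skin the next, mixing experimental groups within batches.

1. Keep the samples at 4°C. Lift out each swab, press out the RNAlater and put it in 1 mL of TRIzol. If material has come off, dilute the remaining liquid with an equal volume of cold PBS, spin at 5,000 g for 5 minutes and add the drained pellet.
2. Vortex for a minute, leave for 5 minutes, vortex again and remove the swab. If it is still gloopy, add more TRIzol, split it and scale the later volumes.
3. Spin at 12,000 g for 10 minutes at 4°C and transfer the supernatant, leaving the slime behind.
4. Add 200 µL of chloroform, shake, stand for 3 minutes and spin for 15 minutes. Take the aqueous phase conservatively.
5. Add 10 µg of glycogen and 500 µL of isopropanol, stand for 10 minutes and spin for 10. Wash twice in 75% ethanol and dissolve in 20 to 30 µL of water.
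6. Treat with DNase before RT and include no-RT controls.

Try two skin swabs first thing, ideally spares. If the pellets are gelatinous, precipitate the rest with 250 µL of isopropanol plus 250 µL of 0.8 M sodium citrate and 1.2 M NaCl, which keeps polysaccharides in solution. Book the homogeniser for the second afternoon in case the skin samples won't disperse. I'd skip proteinase K, which won't work in TRIzol, and save the columns for cleaning up preps that show inhibition on a dilution test.

Check today that you have chloroform, glycogen, DNase and the salts. If time runs short, freeze the lysates at −80 after step 3, where they will keep for weeks.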